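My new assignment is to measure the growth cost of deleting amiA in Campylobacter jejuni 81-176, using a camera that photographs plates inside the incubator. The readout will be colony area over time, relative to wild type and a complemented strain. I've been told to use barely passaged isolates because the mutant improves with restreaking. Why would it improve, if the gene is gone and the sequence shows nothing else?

The cause is unsettled. The cells might change which proteins they express, or restreaking might select variants that routine sequencing misses. A clean sequence doesn't decide between those.

What happens is clearer than why. On plates this mutant gains speed, stops being tacky and, within about five passages, loses its very long chains. It stays non-motile and keeps short chains. Those are observations from handling cultures and viewing micrographs, so I have a direction to expect but no numerical correction. A camera pointed at an old working culture would give me a precise underestimate of the growth cost. Comparing early and late cultures deals with that under either explanation.

First, I need material with a known, short history. I'll look for minimally passaged independent isolates, and try rebuilding the deletion if there are none. Every transfer gets a number. I'll also freeze new isolates immediately, though it remains to be shown that the severe phenotype comes back from the freezer.

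Second, I'll put the earliest isolates, wild type and complement on Mueller-Hinton plates at 38°C, with 6% oxygen and 12% carbon dioxide. There will be no liquid starter, since the mutant won't grow in broth. I'll tune the camera on wild type beforehand so that the mutant doesn't accumulate transfers while I adjust the lighting.

Third, I'll collect the area curves. At 24 hours I'll use duplicate plates to note texture and view cells, clumps included, on a 1% agar slab by differential interference contrast.

Fourth, I'll carry each lineage through five passages and repeat with identical settings, comparing each trait separately. I expect faster growth the second time. Anything that changed before my first isolate is beyond this comparison, so I'll label the result with its actual passage number.

The growth cost I hand in will come from the earliest curves, with each lineage's later curve drawn on the same axes.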